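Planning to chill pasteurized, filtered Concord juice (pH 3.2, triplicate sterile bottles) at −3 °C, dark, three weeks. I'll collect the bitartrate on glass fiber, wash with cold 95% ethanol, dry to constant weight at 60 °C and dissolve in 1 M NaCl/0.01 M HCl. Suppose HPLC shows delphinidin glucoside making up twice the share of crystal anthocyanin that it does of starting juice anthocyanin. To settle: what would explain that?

A doubled share requires substantial selectivity. If delphinidin glucoside rises from an illustrative 25% to 50%, it must be recovered three times as efficiently as the other pigments combined. Degradation alone would have to destroy two-thirds of those pigments while sparing it completely.

Three dark weeks at −3 °C and pH 3.2 should cost roughly a few percent. Drying at 60 °C could cost more, although pigment inside dry crystals is fairly protected. Delphinidin, with three adjacent B-ring hydroxyls, is also among the most oxidizable anthocyanins, so these losses would tend to lower its share. Hydrolysis of its coumaroyl esters could create more glucoside, but should be far too slow under these conditions.

Washing is a more plausible bias, because ethanol removes adhering juice and loosely adsorbed pigment, perhaps favoring the less polar acylated forms. It barely dissolves bitartrate, however, so it cannot sort pigment enclosed during growth. It could sharpen the enrichment, but preferential survival of the wash would itself largely reflect tighter association with the crystals.

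The dissolving solution has limited capacity. A rough yield of 2–4 g of bitartrate per liter of juice represents 10–20 mmol, so a concentrated crystal solution can consume the 10 mM acid and approach saturation. The resulting pH rise is mostly reversed by an acidic HPLC eluent, and using enough liquid to dissolve everything avoids sampling only the outer layers.

The likeliest explanation is therefore preferential coprecipitation of delphinidin glucoside with potassium bitartrate. Its extra hydroxyls plausibly hydrogen-bond to tartrate at growing faces, while its lack of a bulky acyl group or second sugar may ease incorporation. The flavylium cation may also contribute through electrostatic attraction. The result supports selective retention in washed crystals, although composition alone cannot distinguish these interactions.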